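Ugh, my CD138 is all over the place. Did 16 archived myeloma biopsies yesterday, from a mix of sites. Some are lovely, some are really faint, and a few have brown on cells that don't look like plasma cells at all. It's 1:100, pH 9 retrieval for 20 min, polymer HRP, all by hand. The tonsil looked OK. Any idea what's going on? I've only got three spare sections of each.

The likeliest cause is uneven fixation and decalcification, especially if the faint ones are acid-treated bone. Your protocol is reasonable, and tonsil won't reveal that damage. Before using any spares, sort the results by site, decalcification and age of the cut sections, since stored slides fade too. If the weakness follows staining order or is patchy, suspect drying or uneven reagent coverage instead.

The odd brown may be separate. CD138 normally stains epithelium and hepatocytes, and shed antigen can coat fibrotic stroma. Brown granulocytes or red cells suggest endogenous peroxidase, so use fresh 3% hydrogen peroxide for 10 minutes. Coarse granules in macrophages that also show on the H&E are probably haemosiderin. Myeloma can look quite unlike plasma cells, so don't dismiss crisp membrane staining.

Next, take one spare each from two faint cases and a good one, and try 1:50 with the same retrieval, in a humid chamber on charged slides. Harsher retrieval tends to lift bone sections. Add a no-primary control from one oddly stained case, since any brown there isn't CD138.

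If the faint ones stay faint, use the next section for MUM1, a nuclear stain that usually holds up well and also picks up myelomas with low CD138. Keep the last section in reserve, and don't score those weak cases as negative.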